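How an organism performs depends partly on where it has just been. A Bordetella mutant with a single respiratory oxidase fails in defined broth when taken directly from blood agar. For unknown reasons, it grows almost normally after a passage on a solid version of that broth.

Likewise, Acinetobacter from an unshaken starter makes more biofilm than an equal inoculum from a shaken one, probably because signals between cells have built up. In each case, the step to adjust precedes the assay.

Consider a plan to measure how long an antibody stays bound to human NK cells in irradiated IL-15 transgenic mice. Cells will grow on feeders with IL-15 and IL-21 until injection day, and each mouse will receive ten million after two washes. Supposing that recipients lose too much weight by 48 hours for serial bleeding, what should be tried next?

This transfer also has no transition, so the old environment can govern behaviour in the new one. The expansion flask is the starter and the mouse is the assay. Persisting activation probably drives the weight loss, which extra washes would leave unsolved.

Insert an intermediate culture. Unlike the bacterial passage, it does not imitate the destination: it omits even the IL-15 that the host supplies. Wash the cells and hold them for two to four days in RPMI with 10% serum and no cytokines. This can prevent weight loss and IFN-γ release with no apparent loss of persistence. Confirm that CD69 falls, then pilot each donor with daily weighing.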